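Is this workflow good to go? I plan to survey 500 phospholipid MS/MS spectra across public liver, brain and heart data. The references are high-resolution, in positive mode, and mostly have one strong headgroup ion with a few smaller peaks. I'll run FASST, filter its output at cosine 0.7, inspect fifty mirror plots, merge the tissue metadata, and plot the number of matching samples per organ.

Best answer. Apart from those fifty, every match in your figure would rest on a shortcut comparison. Fast indexes work with simplified entries, and simplification probably masks the differences that would disqualify many apparent matches. The risk is greatest when many entries have their largest features in common.

That describes your headgroup ions. For lipid spectra dominated by a few shared fragments, FASST can return around ten times as many hits as pass the same threshold on raw data. A lipid confined to brain could appear to be everywhere. Fifty plots might reveal the trouble, but they can't tell you which of the remaining rows to delete.

Insert a full rescoring stage before the merge, because FASST's cosine identifies candidates and nothing more. Download each hit's original spectrum by its universal spectrum identifier, and put unavailable ones aside. Using unfiltered peak lists, pair peaks one-to-one within 0.02 Da. Sum the products of paired intensities, then divide by √(Σa² × Σb²), where a and b cover all intensities in the two spectra. Require more than 0.7 and, initially, three matched ions. Spend your mirror plot time on borderline and sparse spectra, note what fraction survives for each reference, and merge the tissue metadata only with the hits that pass.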